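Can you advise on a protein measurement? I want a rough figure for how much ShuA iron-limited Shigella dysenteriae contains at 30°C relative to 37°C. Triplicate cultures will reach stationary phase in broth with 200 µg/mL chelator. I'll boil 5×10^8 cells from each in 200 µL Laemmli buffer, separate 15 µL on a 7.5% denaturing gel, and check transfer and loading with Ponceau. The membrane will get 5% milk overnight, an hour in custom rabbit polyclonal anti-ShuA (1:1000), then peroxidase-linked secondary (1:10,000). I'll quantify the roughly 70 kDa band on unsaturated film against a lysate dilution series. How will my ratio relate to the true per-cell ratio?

The first thing I'd consider is whether you are comparing equal numbers of cells. Each lane receives about 4×10^7 cells, or roughly 5–10 µg of protein, which is a comfortable load. If you count by optical density, a difference in cell size between temperatures could bias the per-cell figure. Both cultures are in stationary phase in the same medium, though, so I'd expect something like 10–20%, which matters little for a rough ratio. Ponceau will catch gross loading or transfer differences.

Next is whether the band represents ShuA equally well in both samples. It is an outer membrane protein, but boiling whole cells in Laemmli buffer should solubilize and unfold it regardless of growth temperature, and there is no fractionation step in which recovery could differ. Iron limitation does induce other receptors of similar size, and a cross-reacting band could add background and distort the ratio. That would require substantial recognition of those fairly divergent proteins by an antibody raised against ShuA, so I wouldn't assume it. A shuA mutant lysate would settle it if you have one.

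Finally, film has a narrow response range and tends to under-report faint bands. Your unsaturated exposures and lysate dilution series deal with this, because you are reading each sample against known relative amounts of the same protein in the same background. You just need both signals to fall within that series.

Your ratio should therefore approximate the true per-cell ratio of ShuA at 30°C to that at 37°C, with no large systematic bias and an uncertainty of roughly 20–30%. A difference of twofold or more should be clear. If the 30°C band falls below your lowest detectable standard, report the ratio as an upper limit. Otherwise, the plan will give you the rough figure you want.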